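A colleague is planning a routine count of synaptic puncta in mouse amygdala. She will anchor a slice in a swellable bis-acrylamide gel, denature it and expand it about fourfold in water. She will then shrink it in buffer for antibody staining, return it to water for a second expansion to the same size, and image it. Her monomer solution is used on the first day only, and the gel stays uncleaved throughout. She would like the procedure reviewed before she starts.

Her procedure is sound. The words "second expansion" and "uncleaved" bring to mind iterative protocols, in which a fresh gel is polymerized inside an existing one. When mouse brain is taken through such a series of bis-acrylamide gels, quenching with ammonium persulfate and TEMED between castings improves fidelity, a finding from hands-on work that has not been put into numbers. That treatment prepares a gel for having another network formed and expanded within it.

She uses monomer on the first day alone, so her sample only ever contains one network. It shrinks because the buffer contains salt, and it swells again when the salt is washed out. Leftover vinyl groups have no later polymerization to join, and nothing has to loosen to let a further gel stretch the sample beyond its original fourfold size. Her second expansion simply returns the same gel to where it was.

She should stain as planned, exchange the water until the gel stops growing, and count her puncta with the protocol unchanged.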